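Dear colleague,

Whenever a job demands more than staying in one piece, counting intact structures exaggerates how many work. Take the cores of a mouse retrovirus, which copy RNA into DNA in a test tube. Adding more of a stabiliser, IP6, keeps improving the recovery of intact cores well after DNA synthesis has begun to fall. Some nucleotides also preserve cores without restoring synthesis, for unknown reasons. Only DNA yield identifies the best mix.

This brings me to your project.

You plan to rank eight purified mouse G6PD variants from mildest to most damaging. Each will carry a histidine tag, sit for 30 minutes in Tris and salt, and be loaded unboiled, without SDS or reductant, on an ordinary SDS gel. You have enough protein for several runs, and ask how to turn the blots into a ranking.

Your gel also records what holds together, which is less than catalysis requires. Dimers are your cores, and NADPH production is your DNA yield. Reward surviving dimer, and you could call the worst variant the mildest.

The analogy cannot tell you which band to distrust. That comes from human G6PD, where active wild type runs as about 70% monomer, while severe variants with impaired structural NADP+ binding can persist as a slower, probably distorted dimer. Laboratories disagree even there, so in mouse this is only a suspicion.

Resolve the region near 116 kDa, and box each dimer band and the monomer separately. Subtract background, divide each by their sum, and compare with mouse wild type over three independent runs. Provisionally count extra slow dimer with reduced monomer as damage, and adopt that ranking only if specific activities agree.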